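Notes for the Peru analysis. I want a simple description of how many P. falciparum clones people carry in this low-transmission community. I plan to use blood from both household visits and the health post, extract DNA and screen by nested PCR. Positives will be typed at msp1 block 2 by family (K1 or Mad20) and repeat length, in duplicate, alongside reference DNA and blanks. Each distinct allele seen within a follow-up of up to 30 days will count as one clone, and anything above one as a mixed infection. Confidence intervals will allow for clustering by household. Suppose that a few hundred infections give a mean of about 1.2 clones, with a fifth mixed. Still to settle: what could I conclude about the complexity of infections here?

Our assay sees allele family and length, so two clones sharing both look exactly like one. With limited parasite diversity, that will happen. Let's suppose, roughly, that two clones match 30 to 50% of the time. If mixtures are mostly pairs, our observed 20% becomes about 30 to 40%, and the mean becomes 1.3 to 1.4. To reach a mean of two, we would have to miss about four in five pairs. That requires one overwhelmingly dominant allele, which our allele frequencies would reveal, or mixtures mostly of close relatives. Faint clones and any untyped RO33 alleles would add some undercounting.

Could we see mixtures if none existed? Successive infections within 30 days could be pooled, but new inoculations that close together should be uncommon at low transmission. Duplicates, references and blanks make spurious bands an unlikely explanation for a fifth of infections.

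We can conclude that complexity is low, with infections typically containing one or two clones. We should report 1.2 clones and 20% mixed as detected by msp1 over up to 30 days. Both are probably underestimates, with the mixed fraction more sensitive to allele sharing than the mean.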